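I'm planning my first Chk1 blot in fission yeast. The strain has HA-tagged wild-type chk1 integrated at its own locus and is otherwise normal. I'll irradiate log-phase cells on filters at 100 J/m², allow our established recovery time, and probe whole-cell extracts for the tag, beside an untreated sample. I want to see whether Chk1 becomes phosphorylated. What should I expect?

Whenever a single band decides yes or no, I ask whether a real response might be too slight to show. That happens when an assay suited to a vigorous response is applied to a feebler one. Multicopy Chk1 mutants, for instance, can be phosphorylated with no visible shift, so their negatives need immunoprecipitation and a phospho-S345 blot.

You, though, have integrated wild type, the very case in which the direct blot works well. Neither extra copies nor a mutation is reducing the shifted fraction.

Go ahead with whole-cell extracts. Expect a main band in both lanes and an additional, slower band after UV, and accept that clear induced shift as phosphorylation.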